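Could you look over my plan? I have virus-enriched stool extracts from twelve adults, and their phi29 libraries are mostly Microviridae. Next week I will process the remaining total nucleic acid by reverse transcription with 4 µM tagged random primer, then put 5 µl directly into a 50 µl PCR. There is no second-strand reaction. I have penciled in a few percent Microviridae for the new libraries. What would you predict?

A few percent could be more than tenfold too low. Predict each donor's phi29 share, or slightly more. Reverse transcriptase copies single-stranded DNA, and your PCR inherits up to 4 × 5 / 50 = 0.4 µM tagged primer, plausibly enough to start the second strand. Not every lab sees this, so try three donors first and compare each with their own earlier library. Also reserve unamplified extract for quantitative PCR of Microviridae and double-stranded phages, because matching profiles could simply reflect a preference that both amplifications share.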